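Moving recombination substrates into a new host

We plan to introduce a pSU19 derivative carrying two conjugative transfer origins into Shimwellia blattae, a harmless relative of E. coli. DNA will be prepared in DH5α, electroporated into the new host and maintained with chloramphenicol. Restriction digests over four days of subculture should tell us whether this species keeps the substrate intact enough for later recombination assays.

1. **Use 10 µg/ml chloramphenicol from the first DH5α plate, including all broths.** In E. coli, paired-oriT pSU plasmids can capture the host element IS10 upstream of cat at 25–40 µg/ml. The antibiotic drives accumulation of this form, so selecting hard to protect the plasmid works against you. This is the most important choice in the procedure.

2. **Digest the DH5α preparation before electroporation.** Separate the vector from the oriT insert and compare both with the original DNA. IS10 adds 1.3 kb, taking the 2.3 kb vector band to roughly 3.5 kb while the insert is unchanged in length. An insertion missed now would be wrongly blamed on the new species.

3. **Freeze a clone that passes, and keep its DNA.** These provide a restart point and a reference lane.

4. **Start S. blattae at 10 µg/ml too, with a no-DNA control plate.** The insertion and the benefit of gentler selection are known in E. coli and are unproven in this host, so the dose is a starting point. The control confirms that it suppresses plasmid-free cells.

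5. **Digest minipreps from several lines on the first and last days.** Read the vector band as carefully as the insert band. Low-dose cultures still need screening, and a test confined to the oriTs would pass an enlarged plasmid.

6. **Sequence upstream of cat whenever the vector grows.** A gel cannot tell IS10 from other added DNA. In E. coli, the element sits 53 bp before the coding sequence, between 9 bp direct repeats.

7. **Replace affected lines.** Try a fresh start from the unaffected stock at 10 µg/ml first, since easing selection does not remove an element already inserted.

Release a line for recombination assays once both of its fragments match the reference on day four.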